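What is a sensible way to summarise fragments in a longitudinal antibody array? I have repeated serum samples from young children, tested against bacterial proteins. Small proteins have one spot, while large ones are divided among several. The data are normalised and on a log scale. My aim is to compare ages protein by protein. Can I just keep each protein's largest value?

That depends on whether its fragments change together. The largest value can come from an immunodominant region that has plateaued or saturated before sampling begins. If it stays on top while the other k−1 fragments rise by d, the maximum registers nothing, whereas the mean rises by d(k−1)/k. The top fragment never changes, so the score even appears dependable.

To find out, take every pair of a protein's fragments and calculate their Pearson correlation over time within each child. Average across pairs and children. Reactive proteins whose averages are no better than those of unreactive proteins deserve particular attention. Graph their fragments by age and examine the raw intensities.

Where a steady, bright fragment covers up change, score the protein as the mean of all its log signals. Leave the bright fragment in, since it may be the strongest real response, and keep the fragment set fixed. Report regions separately too if the mean remains nearly flat.

How widespread this is remains uncertain. With parallel fragments or a single unsaturated responder, the maximum is fine.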